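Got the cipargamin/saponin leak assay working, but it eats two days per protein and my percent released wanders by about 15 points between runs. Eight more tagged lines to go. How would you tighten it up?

I'd run the lines in batches with a shared control, then freeze the samples and blot them together. The scatter most likely comes from parasite age, saponin exposure and blot quantification, so I'd standardise those first.

1. Synchronise to a window of about four to six hours and harvest at the same age, around 30 to 34 hours after invasion, since rings resist release.
2. Run four lines plus your established line per session. Split each culture into DMSO, 100 nM and 1 µM cipargamin arms for two hours in normal medium. Quantify from 1 µM, since some cytosolic protein can remain at 100 nM even when aldolase is gone. The dose needed may vary by protein, so if release is still rising, check for a plateau before quoting a percentage.
3. Use single-use saponin aliquots from one lot that gives drug-dependent aldolase release, with fixed cell volume, buffer volume, temperature and time. Stagger the sets to keep exposure equal, and keep drug in any washes before lysis because the effect is reversible.
4. Blot only the pellets, since haemoglobin makes supernatants hard to quantify. Probe for the tag, aldolase and EXP2, ideally by fluorescence, and run one twofold dilution series to confirm linearity.
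5. Divide each tag signal by EXP2 to correct for pellet loss. Percent released is then 100 × (1 minus the treated/DMSO ratio).
6. Set a pass mark beforehand, such as near-complete aldolase release, and collect three independent runs per line. That makes six harvests for all eight.

Before starting, split one culture into three treated and control pairs, extract them separately, and load one pair three times. Scatter among repeat loadings implicates the blot, while extra scatter among extractions implicates handling. If both are tight, look to differences between days, especially stage.

If the tags are fluorescent, flow cytometry of the saponin-treated parasites, gated on a DNA stain, can give same-day results. A luciferase or HiBiT tag allows a plate assay, which is better for scarce proteins. Validate either against your established line, and still blot each line once, because a cleaved tag can be released while the protein stays behind.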